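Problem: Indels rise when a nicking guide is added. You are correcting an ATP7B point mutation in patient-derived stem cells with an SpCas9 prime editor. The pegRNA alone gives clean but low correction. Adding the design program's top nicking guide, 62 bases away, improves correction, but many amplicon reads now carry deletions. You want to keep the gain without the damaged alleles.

Most people try another NGG guide farther along, but that guide also nicks uncorrected DNA, so both strands can still be cut together. Instead, scan the corrected sequence, on the strand opposite the pegRNA protospacer, for NAG as well as NGG PAMs. Keep guides whose target is created by the correction (PE3b), however close their nicks lie. These act mostly after editing, and ordinary SpCas9 can nick usefully at NAG. Test them first. Experience with NAG is sparse and inactive guides look clean, so demand low indels plus better correction than the pegRNA alone.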